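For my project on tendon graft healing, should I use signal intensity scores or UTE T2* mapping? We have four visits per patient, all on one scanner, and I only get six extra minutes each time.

Use UTE T2* mapping, provided the sequence already runs on your scanner and a test scan fits your six minutes. Conventional signal scores depend on coil position, scaling and reference tissue, and lose sensitivity as the graft matures and goes dark. UTE retains that short-lived signal, making it better suited to following change within a patient.

Keep to a monoexponential fit, because you won't have the echoes or signal for a reliable two-component model. I'd start with a fat-suppressed 3D multi-echo acquisition with four to six echoes, for example near 0.1, 2.5, 5, 10 and 18 ms at 3 T. Aim for about 1 mm in plane and 2 to 3 mm slices, or 1 to 1.5 mm isotropic for a radial sequence. Keep it to five minutes to allow for shimming. If the echoes need separate acquisitions, lock the gain and register them before fitting.

Positioning deserves the most care, since T2* rises markedly as fibers approach 55 degrees to the main field. Use the same coil, support and joint angle each time, record the graft angle, and ask patients to avoid hard exercise beforehand. Analyze matching regions across visits, treating any tunnel segments separately and avoiding edges and fixation hardware.

Before starting, scan about five people twice with repositioning, ideally including some with grafts. A change in one patient needs to exceed about 2.8 times the within-subject standard deviation to be convincing. T2* may rise during early remodeling before it falls, and it doesn't directly measure strength, so collect clinical outcomes alongside it.

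Signal intensity is the better choice if UTE needs development work, metal spoils the fits, or repeatability is poor. In that case, use a measured ratio to a consistent reference, such as the PCL for an ACL graft, rather than a visual grade. You can get that ratio from the routine images at no extra scan time, so fix that protocol and collect it from the first visit anyway.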